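The subunit FdhF sits loosely on a bacterial enzyme, formate hydrogenlyase. Purification in an oxygen-free atmosphere containing hydrogen loses nearly all of it, possibly because hydrogen weakens the contact. Air retains some but damages the hydrogenase site, so different questions need different preparations.

EDTA splits ribosomes by removing magnesium, but also loosens their RNA and frees proteins such as RPS10. A genuine component then appears unattached. Both procedures remove more than their users intend.

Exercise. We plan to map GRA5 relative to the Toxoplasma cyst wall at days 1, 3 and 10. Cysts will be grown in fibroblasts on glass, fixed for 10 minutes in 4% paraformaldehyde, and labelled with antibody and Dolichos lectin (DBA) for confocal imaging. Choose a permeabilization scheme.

Solution. The step we must choose disturbs the structure that carries our target, and such steps dislodge the least secure components first. Detergent acts here as EDTA does, with GRA5 as the freed protein. Unlike released RPS10, it cannot be found in a saved fraction, and a bare rim could pass for relocalization.

In this system, vulnerability increases with age, and even continuous 0.01% saponin can strip mature cysts. As with the enzyme, no single preparation answers everything, so use three at each age.

For GRA5, pulse with 0.01% saponin for 10 minutes, wash, and block and stain without detergent. DBA will miss the day-1 and day-3 walls, so locate cysts by transmitted light and a bradyzoite marker. For day-3 walls, keep 0.01% saponin in all buffers. For day-1 walls, use 0.2% Triton X-100, remembering that it weakens peripheral GRA5 even in young cysts.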